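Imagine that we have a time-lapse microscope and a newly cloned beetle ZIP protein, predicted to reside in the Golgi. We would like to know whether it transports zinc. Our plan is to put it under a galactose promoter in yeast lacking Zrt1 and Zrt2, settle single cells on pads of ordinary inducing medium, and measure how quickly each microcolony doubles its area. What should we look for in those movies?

Many of you will say faster doubling, since the host is short of zinc. But think about the direction of transport. An ER or Golgi ZIP lets stored zinc out into the cytosol. With Drosophila Catsup, expressed from pYES2 in the uptake mutant ZHY3, that produces enough excess to make growth on plates visibly worse. We have a different protein and a different instrument, so we need to check for the same effect before calling slow microcolonies a failure.

Here is how. First, make three kinds of galactose/raffinose pad. Leave one alone, give one 20 micromolar TPEN, which is a chelator that enters cells, and give one 3 millimolar zinc chloride. Those amounts work for Catsup on plates and are our starting doses. Make a dextrose pad too, so that you can see uninduced growth.

Second, film the transporter strain and an empty-vector strain under all four conditions at 30 degrees, and fit their doubling times.

Third, and this is the part to remember, ask whether the transporter cells double faster with TPEN than without it. Don't just divide by the control. If TPEN slows the control, your ratio improves although nothing has been rescued.

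Fourth, ask whether zinc hurts the transporter cells more than the vector cells. Together with TPEN rescue, that points to zinc excess. Should zinc help instead, think about depletion of the secretory pathway. Should neither treatment help, check expression.

Fifth, add zinc back to the TPEN pads, because this chelator holds other metals too. Also film a transport-dead mutant expressed at a similar level, which tells you the cost of simply making the protein.

So keep the slow strain. When chelation speeds it up and zinc selectively holds it back, conclude that its behavior is consistent with moving zinc into the cytosol.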